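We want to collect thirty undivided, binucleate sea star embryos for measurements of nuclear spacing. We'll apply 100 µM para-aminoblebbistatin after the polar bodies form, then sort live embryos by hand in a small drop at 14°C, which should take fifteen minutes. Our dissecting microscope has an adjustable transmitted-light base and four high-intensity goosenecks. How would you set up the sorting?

Hand sorting keeps living material under a lamp for many minutes, all the while relying on a reversible treatment to keep working. Light absorbed during such routine handling can alter a reagent, and the exposure seldom gets recorded because nobody considers it part of the experiment.

If that happened in your drop, embryos would begin cleaving as you worked. You would lose candidates, and some already chosen might be furrowing by the time you measured them.

Purple sea urchin embryos can do just that. The inhibitor has a name for photostability, yet 5–7 minutes under intense white fiber-optic lamps can release them while they are still bathed in it. Loss of drug activity is the suspected cause. I can't say that sea stars respond alike, but I'd plan for it.

Leave the goosenecks off and the main culture under foil. Take 200–300 µL at a time, pick a few embryos quickly using the dimmest workable transmitted light, and move them to a covered dish containing drug. Discard the leftovers. Beforehand, expose trial drops to your sorting light for several durations, and compare furrowing with treated siblings kept dark at the same temperature. Keep each sorting round well below any exposure that increases it.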